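How much of an effect belongs to the equipment that delivers it? In fly larvae, the protein Gal4 is used to switch on added genes in muscle. Gal4 alone can shrink the muscle's response to packets of neurotransmitter, for unknown reasons, so comparison with ordinary larvae blames the added gene.

In rodent malaria parasites, candidate gene-activating domains are carried to DNA by the protein TetR, which can itself turn on a reporter. A drug that releases the whole fusion removes both contributions. In each case, the control takes away more than the feature under test.

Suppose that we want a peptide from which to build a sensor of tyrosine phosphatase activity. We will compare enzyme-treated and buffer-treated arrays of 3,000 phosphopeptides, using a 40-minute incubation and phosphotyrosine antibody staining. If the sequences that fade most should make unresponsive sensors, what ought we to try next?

Buffer also takes away too much. Catalysis arrives on a protein, as the domain arrives on TetR, and that protein might obstruct the antibody. The array could thus nominate peptides that are never hydrolyzed, making sensor redesign futile. Inactive enzyme can even produce more hits than active enzyme, although why is unsettled.

Lost staining is not proof of lost phosphate, so retest the hits first. Add a slide with equally concentrated catalytic mutant. Unlike the TetR baseline, its effect should not simply be subtracted, since mutants can trap real substrates. Stain for retained enzyme, then follow soluble candidates by HPLC beside a non-hit and a known substrate. Build sensors only from peptides that yield dephosphorylated product.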